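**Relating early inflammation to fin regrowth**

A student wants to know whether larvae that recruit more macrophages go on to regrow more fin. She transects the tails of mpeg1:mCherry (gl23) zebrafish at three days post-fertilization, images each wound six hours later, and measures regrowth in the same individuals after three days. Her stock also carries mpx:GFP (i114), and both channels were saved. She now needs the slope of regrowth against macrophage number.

The usual predictor would be the number of red cells, but gl23 also labels some neutrophils. With these lines at this hour, expect roughly one labeled wound cell in seven to carry both colors, enough to inflate a macrophage count by about a third. The excess varies with each larva's neutrophil response, so a relationship between neutrophils and regrowth could be credited to macrophages.

Rebuild the predictor before fitting. Set thresholds and check bleed-through on single-transgenic siblings. Within a consistent wound region, examine individual slices and tally red-only (R), green-only (G) and double-positive (D) cells. Both colors must fill one outline for D, while a red cell with green inclusions belongs in R.

Regress regrowth on R, then add the neutrophil count, G + D, to see whether the association persists. Report D/(R + G + D) and the relative overcount, D/R.

Evidence for the size of the overlap is limited, and it varies with lines and injury, so use each larva's own counts. Confirm an important association with a csf1r reporter, excluding pigment cells.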